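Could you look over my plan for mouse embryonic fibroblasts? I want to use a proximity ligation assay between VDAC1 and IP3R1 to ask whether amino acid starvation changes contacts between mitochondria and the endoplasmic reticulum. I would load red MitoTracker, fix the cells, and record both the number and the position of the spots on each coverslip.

Proximity ligation spots have been fewer in MitoTracker-loaded cells, by an amount that is unknown. That bench experience comes from human HCT116 cells, the CM-H2XRos dye and a different protein pair, so in your mouse cells it is a reason to check before trusting stained counts.

A workable precaution is to seed two sets for both fed and starved cells and process them together. Leave one free of dye, project whole-cell z-stacks, and apply one threshold set on dye-free controls missing a primary antibody. Divide spots by nuclei. Load the other set with MitoTracker and judge position in single planes, since projections create false overlap.

Measure mitochondrial content too, by immunostaining if starvation alters membrane potential. If content changes, also divide mean spots per cell by mean content per cell.

Taking both readouts from one cell would first require loaded and vehicle-treated cells, imaged identically, to show a loss that is small beside your effect and similar across conditions. Your question does not need that pairing, so count the unstained set.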